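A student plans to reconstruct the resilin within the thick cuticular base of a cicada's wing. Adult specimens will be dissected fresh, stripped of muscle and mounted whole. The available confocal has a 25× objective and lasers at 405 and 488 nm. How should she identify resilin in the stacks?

Her target is embedded in material that may itself fluoresce, and overlapping emissions get recorded as one. In silk gels containing tissue matrix, for instance, the matrix's fading glow masks the fluorescence gained by crosslinking. Here any blue from cuticle would instead enlarge the apparent resilin. That is only a suspicion for cicadas, but in adult froghopper and planthopper arches, cuticle does fluoresce blue at 405 nm, and resilin must be stained.

She should photograph specimens under wide-field ultraviolet, stain overnight with 0.01 mg/ml Acridine Orange in PBS with 1% Triton X-100, and clear them. She should image the dye at 488 nm (emission 520–580 nm) and cuticle at 405 nm (410–465 nm), reconstructing resilin from the dye channel only if it matches the photographs.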